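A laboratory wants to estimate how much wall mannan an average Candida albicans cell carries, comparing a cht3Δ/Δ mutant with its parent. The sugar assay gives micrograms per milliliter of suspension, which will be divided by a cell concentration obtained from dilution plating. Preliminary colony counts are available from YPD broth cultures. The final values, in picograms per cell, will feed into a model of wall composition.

**1. A colony arises from one viable particle, however many cells it contains. What does that mean for these estimates?**

The sugar assay measures material from every cell, whereas plating counts each attached group once. Without Cht3, cells remain in chains and clusters in YPD broth, whether grown at 30°C or 37°C. At m cells per particle, the denominator is about m times too small, and mannan per cell is about m times too large. Stationary cultures still cluster, and sonication cannot be trusted to break the connections.

**2. How should the suspensions be prepared?**

The laboratory should use conditions in which the defect is not evident. Streak mutant and parent on nutrient-poor Winge agar, which contains 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). After 24 hours at 30°C, restreak on fresh Winge agar and allow 14 more hours at 30°C. Lift the cells straight off the plates, wash them, and resuspend in PBS. Use that same suspension for both plating and the sugar assay. An intervening broth culture could bring clusters back, and liquid Winge is unsuitable because it is also used to induce filaments.

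**3. What must be checked before the values enter the model?**

Normal separation on this agar rests on limited, qualitative evidence. Examine a few hundred particles from each strain and calculate m as cell bodies divided by particles, with a broth-grown mutant as the clustered control. The plate-grown strains should look alike, consisting mainly of singles and budding pairs. That appearance does not mean the deletion failed.

If cytometry is added, gate on area versus width in forward and then side scatter, and check that singlet fractions agree. Should clusters persist, count individual cells microscopically. Finally, label every estimate with its medium and growth phase, because wall composition on plates may differ from that in broth.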